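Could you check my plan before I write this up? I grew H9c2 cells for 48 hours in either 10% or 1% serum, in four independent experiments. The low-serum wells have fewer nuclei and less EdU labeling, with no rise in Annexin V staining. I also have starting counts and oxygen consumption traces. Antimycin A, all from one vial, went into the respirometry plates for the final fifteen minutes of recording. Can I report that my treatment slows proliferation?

Most people would first compare doublings between conditions, and that is right here. Calculate log2(final count/initial count), take the difference within each experiment, and report its mean and confidence interval alongside EdU.

A single vial matters when arrest follows a day or two of high-dose antimycin. One lot can stop H9c2 growth while others barely affect it, so blaming complex III requires several lots. Your antimycin only established nonmitochondrial oxygen consumption after growth had taken place, and it cannot have caused the difference. Go ahead and report that low serum slows proliferation.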